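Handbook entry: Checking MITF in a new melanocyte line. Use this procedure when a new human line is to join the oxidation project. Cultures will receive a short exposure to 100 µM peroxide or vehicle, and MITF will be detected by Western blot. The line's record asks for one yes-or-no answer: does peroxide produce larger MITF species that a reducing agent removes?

1. Confirm what the record needs. Trouble arises when a fading monomer band is used to say how much MITF entered complexes, because that band can fade even though most protein detected by reducing the lane afterwards ran at monomer size. This record asks only whether reducible larger species form. That involves no proportions, so ordinary paired blots are sufficient.
2. Give the cells 100 mM N-ethylmaleimide for 5 minutes before lysis. Blocking free thiols limits disulfide formation during handling.
3. Divide each lysate, and heat one portion with DTT and the other without it. The pair then differs only in reduction.
4. Run the two sets on separate gels, each with its vehicle control. DTT can diffuse into neighboring lanes, and the control shows which bands depend on peroxide.
5. Transfer and probe the full height of both gels, so that no upper bands are trimmed away.
6. Look for larger bands that appear with peroxide and disappear with DTT, since these are the species in question. If they are present, enter "yes" and file both images.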